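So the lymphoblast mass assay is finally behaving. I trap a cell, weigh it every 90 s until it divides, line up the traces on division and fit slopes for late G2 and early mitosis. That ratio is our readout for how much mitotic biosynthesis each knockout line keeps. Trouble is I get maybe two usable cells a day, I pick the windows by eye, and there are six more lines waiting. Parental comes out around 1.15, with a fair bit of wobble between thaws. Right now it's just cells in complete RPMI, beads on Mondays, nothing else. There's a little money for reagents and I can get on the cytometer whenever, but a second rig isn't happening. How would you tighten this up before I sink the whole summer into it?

First check that your ratio measures biosynthesis. Cells swell in early mitosis, and accompanying solutes, possibly ions, could explain your extra 0.15 even if translation rises too. Knockouts and thaws might simply swell differently.

Weigh parental cells with vehicle or 10 µM EIPA, a sodium/proton exchange inhibitor, from one to four hours before mitosis onwards. EIPA has other effects, so confirm that it suppresses swelling (by volume) while sparing G2 growth and translation. If so, use the inhibited ratio, repeating both arms for each line you weigh. If translation falls, the test is inconclusive.

I'd screen all the lines on the cytometer and save the resonator for the best two or three. Pulse asynchronous cultures, with and without EIPA, with about 20 µM O-propargyl-puromycin (OPP) for ten minutes, fix, click-label, and stain for DNA, phospho-histone H3 and cyclin A. Compare median OPP in prophase (double-positive) and 4N phospho-H3-negative cells, collecting at least 1,000 mitotics. Include parental and a cycloheximide background control on each of three days. This measures translation, so it needn't reproduce your 1.15, and it can miss changes in degradation or other biosynthesis.

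On the rig, script the windows using parental traces (try G2's last 30 minutes and mitosis's first 15), freeze them, and analyse blind. Check mitotic duration in each line by time-lapse, because a knockout that delays division shifts what those windows contain. If durations differ, anchor on a live, swelling-independent marker of mitotic entry.

For throughput, trap only large cells and abandon any that haven't divided in about four hours. RO-3306 release gives more divisions, but the arrest can distort your G2 denominator.

Thaw wobble calls for one banked batch per line, one serum lot, matched density and passage, and a mycoplasma test. Run beads daily and interleave parental cells throughout. Before committing, use your parental scatter to size the job: with a standard deviation of 0.15, detecting a 0.15 difference takes about 17 cells per line and condition.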